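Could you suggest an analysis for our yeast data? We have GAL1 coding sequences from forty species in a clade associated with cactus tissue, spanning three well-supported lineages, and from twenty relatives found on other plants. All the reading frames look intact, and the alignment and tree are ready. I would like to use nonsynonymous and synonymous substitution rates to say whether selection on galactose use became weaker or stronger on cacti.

Run RELAX on the whole clade provisionally, then on each of your three lineages, including internal branches. Always specify the same non-cactus reference, leave the other two lineages unlabelled, and adjust for multiple tests.

The separate runs matter because pooling forces one selection intensity, K, on everything. One lineage can produce significant overall intensification (K > 1) while another is relaxed (K < 1), despite shared hosts and intact genes. Make a clade-wide claim only if the directions agree. Otherwise report each lineage, treating nonsignificant ones as inconclusive.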